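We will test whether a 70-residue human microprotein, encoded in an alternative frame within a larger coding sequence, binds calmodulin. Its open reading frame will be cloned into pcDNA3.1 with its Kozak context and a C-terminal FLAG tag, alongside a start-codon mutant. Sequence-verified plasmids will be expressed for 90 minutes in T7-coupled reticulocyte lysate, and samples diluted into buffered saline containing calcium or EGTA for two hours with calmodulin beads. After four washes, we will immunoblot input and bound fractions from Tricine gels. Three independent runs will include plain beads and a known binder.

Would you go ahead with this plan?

A band near 9 kDa in the bound fraction would need to be the microprotein, and reticulocyte lysate offers some possible impostors. Abundant globin runs not far above it, haem can generate chemiluminescent background, and the antibody may recognise something endogenous. All of these would also appear with the start-codon mutant, however, so the design would expose them. The overlapping coding sequence is little threat, because anything translated in the host protein's frame would not carry FLAG. A product initiated further downstream in the tagged frame should persist in the mutant.

The real microprotein could also reach the bound fraction by sticking to the matrix or settling as an aggregate. Plain beads should reveal either, while comparing calcium with EGTA shows whether recovery follows calmodulin's conformational state. A lysate protein could bridge the interaction, and calcium-loaded calmodulin can capture exposed hydrophobic segments quite broadly. Those possibilities limit later claims about direct contact or cellular function, but they do not undermine a first test of association.

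An empty bound lane would be reasonably interpretable too. The input shows whether such a small product was made and retained on the blot, and the known binder shows whether the beads and buffers worked. Calmodulin in the lysate might compete, though dilution and the concentrated immobilised protein make that unlikely to erase a strong interaction. Four washes could remove a rapidly dissociating partner, so a negative result would leave weak binding open.

I would go ahead as written. A band that depends on the start codon and is enriched over plain beads in all three runs would support association with calmodulin in lysate, with the EGTA samples establishing whether it requires calcium.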